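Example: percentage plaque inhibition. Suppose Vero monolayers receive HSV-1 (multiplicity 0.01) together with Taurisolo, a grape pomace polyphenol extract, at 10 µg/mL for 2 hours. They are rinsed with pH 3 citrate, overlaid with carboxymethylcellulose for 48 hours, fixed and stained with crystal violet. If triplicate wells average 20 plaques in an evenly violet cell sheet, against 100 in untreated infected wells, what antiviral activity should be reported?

Report 80% inhibition of HSV-1 plaque formation at 10 µg/mL under co-treatment conditions.

Percentage inhibition compares the mean plaque count in treated wells with that in untreated infected wells:

Inhibition = (1 − 20/100) × 100 = 80%.

Could the extract have lowered the count simply by harming the cells that the virus needs? To remove four-fifths of the plaques that way, it would have to damage much of the monolayer, and after 48 hours this should show as thinning, patchiness or weak staining. Crystal violet stains the cells that remain attached, and here the sheet is evenly violet. The exposure was also brief and at a low concentration, with the extract rinsed away before the plaques developed. Toxicity is therefore an unlikely explanation, and the reduction can be read as antiviral activity.

The timing shows which part of infection is probably affected. Extract and virus were present together for the first 2 hours, after which the citrate rinse inactivated virus that had not yet entered. The overlay then restricted spread to neighbouring cells, so each plaque represents approximately one successful initial infection. The result thus points to an effect on the virus particles, attachment or entry.

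A suitable statement is: "Taurisolo at 10 µg/mL, present during the 2-hour infection period, reduced HSV-1 plaque formation in Vero cells by 80% (mean 20 versus 100 plaques, triplicate wells)." Add the standard deviation from the individual well counts.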